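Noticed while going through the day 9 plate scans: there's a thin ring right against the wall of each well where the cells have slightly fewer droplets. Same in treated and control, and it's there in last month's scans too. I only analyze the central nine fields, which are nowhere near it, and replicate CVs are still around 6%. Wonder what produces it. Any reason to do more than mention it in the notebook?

No, a notebook line is enough. The ring is slight, stable between months, equal in treated and control wells, and outside the fields I analyze. With CVs around 6%, I have no reason to change the protocol.

It's probably an ordinary effect of the well's geometry:

- The meniscus changes how cells settle at seeding, and differentiation is sensitive to local density.
- The medium is deeper at the wall, so cells there get slightly different oxygen exposure.
- The wall and meniscus also distort illumination, which can make droplets harder to see.

I'll save a representative image and write: "Thin peripheral ring with slightly fewer droplets in all wells at day 9, independent of treatment, also present last month. Central nine fields unaffected."

It would only deserve another look if it spread toward those fields or began to differ by treatment, or if I moved to smaller wells, where the rim takes up more of the area. For now, I'll keep the same field positions and carry on.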